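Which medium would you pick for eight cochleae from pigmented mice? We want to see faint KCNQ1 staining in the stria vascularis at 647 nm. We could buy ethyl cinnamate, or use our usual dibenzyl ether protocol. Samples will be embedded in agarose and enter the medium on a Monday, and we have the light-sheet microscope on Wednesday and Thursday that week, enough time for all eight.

A weak signal in pigmented material always makes me ask what else occupies the channel, since that will be counted as target. Spores nearly lacking dipicolinic acid, for example, can seem normal because other substances absorb at the assay's wavelength.

The cochlear counterpart is a nonspecific strial glow at 647 and 790 nm, which could masquerade as KCNQ1. But it takes one to two weeks in dibenzyl ether to develop, and your last sample will be imaged by the fourth day.

Use your usual dibenzyl ether. Ethyl cinnamate's advantage during long storage buys you nothing here, and it leaves more pigment in the very tissue you want to see. Handle the cochleae without rocking, as always, clear all eight together and image on Wednesday and Thursday.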